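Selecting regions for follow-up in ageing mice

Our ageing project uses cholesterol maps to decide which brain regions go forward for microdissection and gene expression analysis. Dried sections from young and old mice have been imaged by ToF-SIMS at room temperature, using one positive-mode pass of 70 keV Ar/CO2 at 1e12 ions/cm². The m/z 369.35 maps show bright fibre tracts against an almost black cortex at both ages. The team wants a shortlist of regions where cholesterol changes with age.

The almost black cortex is a warning, because grey matter contains plenty of cholesterol. These maps could hide a cortical change and wrongly exclude that region.

1. Hold the shortlist. Ar/CO2 causes little fragmentation but can eject and ionise too little cholesterol to reveal differences in grey matter.

2. Image spare sections with water clusters, using about 20,000 molecules per cluster at 70 keV. Water enhances ionisation and appears less affected by the surrounding matrix.

3. Verify the gain at matched dose, since beam rankings rest on little replication. Calculate counts / (dose × area) for about five cortical and five callosal areas. Although 40 keV C60 should outperform Ar/CO2, test it before substituting it, because C60 nearly misses grey matter in some labs.

4. Check the callosum-to-cortex ratio against independently measured concentrations, because image contrast need not equal abundance.

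5. Reimage both age groups with the confirmed beam and shortlist from those maps. A region can only be judged unchanged if its cholesterol was measurable.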